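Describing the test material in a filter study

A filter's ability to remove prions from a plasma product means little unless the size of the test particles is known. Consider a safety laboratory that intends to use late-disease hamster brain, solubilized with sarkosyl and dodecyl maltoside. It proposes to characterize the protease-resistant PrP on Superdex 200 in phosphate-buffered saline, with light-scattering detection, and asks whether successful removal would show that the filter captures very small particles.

Elution cannot establish this. Without detergent in the running buffer, some large hamster prions are retained and emerge near albumin, which would flatter the filter. Sediment both load and peak through velocity gradients beside 15–665 kDa standards. Also inject detergent alone, because micelles can overwhelm protein scattering near albumin. Laboratories report differing results, and small oligomers can prevail after in vitro amplification or, more contentiously, early in infection, so examine every batch. Claim removal of small particles only if sedimentation shows that the test material was small.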